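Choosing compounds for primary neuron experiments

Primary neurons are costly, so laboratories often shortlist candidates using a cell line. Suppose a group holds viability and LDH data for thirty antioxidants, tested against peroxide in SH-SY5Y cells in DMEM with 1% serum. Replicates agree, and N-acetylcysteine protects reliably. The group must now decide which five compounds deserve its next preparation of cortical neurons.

A shortlist drawn from these data may omit good candidates, because protection can depend on the treatment medium. A compound can appear inert in low-serum DMEM yet protect in Neurobasal without pretreatment. N-acetylcysteine is effective in both and therefore gives no warning.

Before ranking, repeat the negatives in cells transferred one day beforehand to phenol red-free Neurobasal-A containing 0.4% antioxidant-free B27, antibiotics and no serum. Maintain companion cultures in DMEM. Establish compound toxicity and equally damaging peroxide doses separately, since a given dose can be about twice as injurious in Neurobasal. Co-treat for 24 hours at closely spaced concentrations, read both endpoints, and test the compound-by-medium interaction. Include 5 µM carnosic acid as a medium-sensitive reference. If it fails in Neurobasal, examine the stock and injury level before excluding anything.

This precaution has a slender evidence base and no established mechanism. Some compounds that fail in both media can still protect primary neurons, and rescue from peroxide does not establish rescue from glutamate or oxygen-glucose deprivation.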